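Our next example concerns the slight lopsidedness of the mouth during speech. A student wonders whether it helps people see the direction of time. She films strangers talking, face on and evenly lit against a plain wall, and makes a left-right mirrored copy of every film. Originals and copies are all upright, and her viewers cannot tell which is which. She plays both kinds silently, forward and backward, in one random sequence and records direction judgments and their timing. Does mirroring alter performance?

Before accepting a random sequence, ask what the viewer sees changing from trial to trial. Had she turned half the faces upside down, there would be a glaring second way for a film to look wrong. Viewers might then let "upright" stand in for "forward", and lose time adjusting to each switch. Those mechanisms are still hypotheses, but mixing can apparently produce differences in bias and speed. You would therefore present the orientations in separate blocks and balance their order across viewers.

Now recall that her viewers cannot tell a mirrored film from an original. Each shows an ordinary upright stranger. Neither version suggests an answer, and there is no noticeable switch to adjust to. Her random sequence is appropriate, and it spreads practice and fatigue evenly over the conditions.

So she proceeds in the standard way. First, she confirms that both versions use the same films, with equal numbers of forward and backward trials. She records which films contain blinks, because a blink helps reveal direction.

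Second, she makes sure that responses are taken after the film finishes, so viewing time is equal.

Third, for each viewer and version, she finds the hit rate H, the proportion of forward films called "forward", and the false alarm rate F, the proportion of backward films called "forward".

Fourth, she transforms both with the inverse cumulative normal, z. Sensitivity is d′ = z(H) − z(F), and the criterion is c = −[z(H) + z(F)]/2.

Fifth, she makes paired comparisons of d′, c and log reaction time between original and mirrored films. She also compares each criterion with zero, since viewers might favor "forward" for both versions, which would make both values negative.

If a reliable difference between versions emerges, she can report it as an effect of mirroring. She has no reason to repeat the experiment in blocks.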